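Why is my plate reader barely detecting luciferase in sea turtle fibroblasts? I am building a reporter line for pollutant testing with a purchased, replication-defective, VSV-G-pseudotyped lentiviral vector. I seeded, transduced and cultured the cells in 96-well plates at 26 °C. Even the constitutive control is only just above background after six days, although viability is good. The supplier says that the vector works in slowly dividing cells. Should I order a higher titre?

Try a warm infection before buying more. Lentiviral vectors can transduce nondividing cells, but they are still mammalian retroviral vectors, and a temperature that suits turtle cells can leave delivery poor. Your reader sums light from the whole well, so a small transduced fraction appears as a weak signal.

Seed to roughly 40% confluence and add your present dose with 4–8 µg/mL polybrene, using biosafety level 2 practices. Put the plate at 37 °C in humidified 5% CO₂ for 16 hours. Next morning, change the medium and bring it back to 26 °C for good. Sea turtle fibroblasts can withstand that short excursion.

Overnight warming is compatible with lentiviral delivery, but its advantage is less well established for this vector type. Check by infecting separate plates at 26, 30 and 37 °C, keeping batch, dose and duration equal. Give each plate replicates, untreated wells and polybrene-only wells. Assay luminescence and viability under identical conditions on days three and six, and keep the setting that gives the strongest signal from cultures that continue growing.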